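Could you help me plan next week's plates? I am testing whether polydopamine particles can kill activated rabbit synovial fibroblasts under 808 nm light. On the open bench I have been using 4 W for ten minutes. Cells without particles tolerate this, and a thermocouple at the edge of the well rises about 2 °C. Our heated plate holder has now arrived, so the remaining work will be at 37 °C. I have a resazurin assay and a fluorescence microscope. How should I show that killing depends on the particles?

Set the power again before using any particles, because 4 W will probably harm your controls. At 37 °C, cells may tolerate only a third to a fifth of the bench power, which for you is around 1 W.

Your thermocouple suggests a peak of 39 °C and a negligible thermal dose, but that calculation can mislead. The illuminated cells may be hotter than the probe, and starting about 15 °C warmer removes most of the margin before damage at 41–45 °C.

1. Equilibrate particle-free fibroblasts in the new holder, using your final plate type and medium volume.
2. Expose separate wells for ten minutes at 0, 0.4, 0.8, 1.2, 1.6 and 2 W. Keep the lowest settings, since a series beginning at a third of your old power could be harmful throughout.
3. After 24 hours, subtract the cell-free blank from each resazurin reading. Divide by the corrected signal of unirradiated wells that spent equally long in the holder.
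4. Count cells and stain for death. Irradiated wells can contain fewer cells even when those remaining look alive.
5. Select a power below the first decline, requiring, for example, at least 90% viability in three independent experiments. A nonsignificant difference alone is insufficient. If you add other lines, titrate each and follow the most sensitive.
6. Find a nontoxic polydopamine concentration without light. Load the cells at that concentration and wash off unbound particles.
7. Compare untreated, light-only, particle-only and combined wells at 37 °C. Only the combined wells should lose viability.

The lower power may still kill well, because loaded cells also start closer to damaging temperatures. Record the starting temperature and irradiance, which is power divided by beam area.

The expected drop rests on limited evidence from mouse cells, so let your own titration decide. It will not establish a safe exposure for joint tissue.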